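Small columns of amorphous zirconium oxide, with or without antimony doping, retain roughly a tenth to a fifth of the iodate loaded from a pure 10 mM solution, even after salt washes and 0.1 M NaOH. Columns loaded from 1 mM iodate with 0.1–10 mM sulfate usually strip completely with NaOH. Testing with concentrated pure iodate can therefore understate recovery from such feeds. It also overstates capacity, by about tenfold for 1 mM iodate with 10 mM sulfate.

One possible explanation for the residue is that concentrated iodate bonds directly to surface sites that sulfate would otherwise block. Another is that heavy loading alone traps iodate, perhaps as a precipitate. Neither is established, and differences in washing or bed size could contribute.

Whatever the cause, measure capacity and recovery with your real feed.

Load fresh sorbent at the actual iodate concentration, competitor concentrations and pH until effluent iodate settles at the feed level. Do not substitute chloride or nitrate for sulfate, because they compete much more weakly.

For a 0.2 g bed, a workable stripping procedure is to rinse with about 15 mL of deionized water, then pass 0.1 M NaOH until release is negligible. Bound iodate is the total fed minus that in the loading effluent and rinse. Divide stripped by bound iodate to get recovery, and confirm any shortfall by measuring iodine on the solid.

Before reloading, wash the column, pass 0.1 M HCl until effluent and inlet pH match, and rinse briefly with water. With sulfate-rich feed, this fully restores uptake, whereas 1 M NaCl or 0.1 M NaOH restores only part.

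Run about four cycles and assess the first separately. Fresh antimony-doped oxide can give lower first-cycle uptake and recovery even with tenfold excess sulfate.

To keep pure iodate as a stand-in, check it first. Load duplicate matched columns with each solution, then rinse, strip and regenerate them identically. Compare first and later cycles separately, because a first-cycle match alone can mislead. If recoveries agree within a few percentage points throughout, pure iodate predicts recovery for that feed, though not capacity. Otherwise, use the real-feed values. This shows whether the stand-in misleads, but not why.

Complete recovery is not established for real waters, trace iodate, dilute sulfate-free feed, concentrated iodate with sulfate, aged loadings or other sorbents.

The pure-iodate test is right when your feed really is about 10 mM iodate without competitors, in which case expect a residue. It also measures total uptake from that solution, including iodate that will not strip. Otherwise, design from the capacity and recovery you measure with your own feed.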